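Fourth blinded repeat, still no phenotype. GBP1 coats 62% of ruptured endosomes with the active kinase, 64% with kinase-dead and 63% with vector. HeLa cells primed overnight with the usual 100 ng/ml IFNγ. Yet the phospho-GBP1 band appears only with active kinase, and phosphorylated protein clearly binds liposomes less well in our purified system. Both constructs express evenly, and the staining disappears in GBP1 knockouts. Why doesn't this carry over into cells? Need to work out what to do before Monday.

My best bet is that strong priming and yes-or-no scoring are hiding the effect. Overnight 100 ng/ml IFNγ makes a lot of GBP1, possibly more than the kinase can handle, so the unmodified pool could easily coat the endosomes. Your band shows that phosphorylation happens, but not what fraction is modified.

1. Titrate IFNγ to near threshold, since even 1 ng/ml (roughly 10 to 20 U/ml) may be too much. Find the window in your HeLa cells with 0, 0.01, 0.03, 0.1, 0.3, 1, 10 and 100 ng/ml. Compare active kinase, dead kinase and vector where coating is still rising, including the lowest dose with reliable signal, and check that GBP1 levels match. Meanwhile, run a Phos-tag gel and blot for total GBP1, including a phosphatase-treated sample and your purified phosphoprotein as references. Existing lysates will do if they contain phosphatase inhibitors and no EDTA. A mostly unshifted band supports GBP1 excess.

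2. Your score may be hiding a weaker or slower coat, since an endosome with half as much GBP1 still counts as positive, and 63% may already be the plateau. Measure background-subtracted intensity per ruptured endosome in your existing images today, provided exposures were fixed and unsaturated. Select them by the damage marker alone, starting with 20 to 40 per condition per experiment. Then add earlier fixation points, around 5, 15 and 30 minutes after damage, to the titration.

3. Phosphorylated GBP1 may still be recruited in cells, because it assembles with unmodified GBP1 or other GBPs, or binds damaged endosomes better than your liposomes. This becomes the favourite if most GBP1 is shifted. Check whether the phospho-form is depleted from membrane fractions relative to total GBP1, and whether adding unmodified protein rescues its liposome binding.

Before Monday, I'd prioritise the image analysis, one titration and the gel. A reduction that needs active kinase and fades as IFNγ rises supports masking. Because lowering IFNγ changes other proteins too, the cleaner follow-up is inducible GBP1 in your knockouts with priming held constant. Compare wild type with a non-phosphorylatable mutant, which should resist the kinase, and include a phosphomimetic only if it reproduces the liposome defect.

If GBP1 is substantially phosphorylated, yet coat intensity and timing are unchanged across the responsive doses, I'd accept that this kinase doesn't measurably control recruitment here. Your four repeats make a convincing negative for coating frequency under strong priming, but leave the amount loaded unresolved.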